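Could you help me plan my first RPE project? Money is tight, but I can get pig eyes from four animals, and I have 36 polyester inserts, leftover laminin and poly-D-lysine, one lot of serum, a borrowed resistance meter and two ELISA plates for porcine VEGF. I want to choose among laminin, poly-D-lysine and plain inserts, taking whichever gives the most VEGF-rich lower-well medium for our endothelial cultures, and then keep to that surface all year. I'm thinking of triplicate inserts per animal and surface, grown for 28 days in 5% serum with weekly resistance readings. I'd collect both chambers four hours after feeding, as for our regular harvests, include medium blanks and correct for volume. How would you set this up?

Your comparison measures the very thing you will use, lower-well medium collected four hours after feeding, and that removes most of the usual worries. A leaky monolayer might let apical VEGF into the lower chamber, a coating might retain some VEGF, or one surface might simply support more cells. These would complicate a claim about polarized secretion, but here they are all part of the yield. Your resistance readings and upper-chamber samples will help show what lies behind any difference.

Four hours could be too short for a measurable signal, although confluent RPE secretes enough VEGF that I think this unlikely, and a longer collection would no longer represent your harvests. Serum background is covered by the single lot and medium blanks. The more plausible limit is variation between pigs. Testing every surface within each animal handles that well, but four animals will reveal only a fairly large, consistent advantage. Missing a small one would cost you little.

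The assay also fits your supplies. Both chambers of 36 inserts give 72 samples, or 144 wells in duplicate. With two complete animals per plate, each plate holds 72 sample wells and 16 standard wells, leaving eight for medium blanks, and plate differences cannot masquerade as surface effects.

Run it as you have proposed. Keep each animal's cells separate and seed nine inserts at equal density, three per surface. Grow them for 28 days with weekly resistance readings, then feed with your usual volumes, collect both chambers at four hours and freeze the samples until you can assay them together. Subtract the blanks, correct for volume and average the triplicates, then compare lower-well VEGF between surfaces within each pig. Adopt the surface that leads on average and in most animals, and if they are close, use plain inserts, which need no coating bought for the rest of the year.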